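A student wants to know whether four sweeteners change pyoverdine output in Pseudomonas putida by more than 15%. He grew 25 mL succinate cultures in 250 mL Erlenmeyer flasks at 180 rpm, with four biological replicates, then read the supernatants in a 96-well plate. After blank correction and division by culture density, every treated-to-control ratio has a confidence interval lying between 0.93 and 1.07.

Each reading reflects pigment made during growth, so the treated-to-control ratio depends on conditions in the growth vessel. When cells grow in wells, scarce oxygen can hold down control production and leave the ratio near one despite an inhibitor. Such negatives need retesting in flasks. These cells, however, already grew in shaken flasks at one-tenth fill, and the plate only held supernatant for reading. The usual calculation therefore applies: percent reduction = 100 × (1 − ratio). All intervals lie within 7% of no change, so he can report no substantial effect under these conditions.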